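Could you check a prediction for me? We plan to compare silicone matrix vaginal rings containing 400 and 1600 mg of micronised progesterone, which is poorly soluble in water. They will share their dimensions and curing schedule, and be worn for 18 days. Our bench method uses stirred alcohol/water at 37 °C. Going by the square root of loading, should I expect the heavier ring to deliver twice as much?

That rule assumes the liquid around a source stays effectively empty. When the volume is tiny or slowly renewed, the output accumulates, and a dependable trend can fail. Chemists coating graphite from flowing reagents meet this: slower flow thickens the film only up to a point, probably because a byproduct, iodine, lingers and consumes the radicals that build it.

For you, the lingering substance is dissolved progesterone, in less than a millilitre of vaginal fluid. Once that fluid is full, delivery depends on how fast drug is removed, so your estimate could be about twofold too high.

Progesterone rings do show such a ceiling, apparently through saturation despite ongoing absorption. Provisionally expect similar released masses, however clearly your bench method separates the two. The threshold needs checking for your dimensions, so add an aqueous test and treat overlapping curves as a warning. A closed vessel can saturate when the body doesn't, so confirm by extracting the remaining drug from worn rings of both loadings. Then fit each alcohol/water curve, hold its amounts fixed, and divide its rate constants by whatever factor reproduces that loading's mean release at day 18. Keep the two factors separate.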